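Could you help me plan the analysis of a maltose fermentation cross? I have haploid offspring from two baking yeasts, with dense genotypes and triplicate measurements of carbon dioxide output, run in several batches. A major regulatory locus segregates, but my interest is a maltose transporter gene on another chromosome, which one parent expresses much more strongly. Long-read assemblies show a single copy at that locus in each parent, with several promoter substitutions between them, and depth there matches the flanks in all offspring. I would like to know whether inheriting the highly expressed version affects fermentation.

A standard linkage analysis suits this cross. Markers can be misleading when a parent's high expression comes from a tandem array, because offspring may inherit the surrounding haplotype while gaining or losing copies. In that case, you would test each offspring's copy count directly. Your parents and offspring all have a single copy, and promoter substitutions travel reliably with nearby markers, so parental origin is the right predictor.

1. Clean the genotypes. Remove poorly called markers and samples that appear mixed or diploid, and check that both transporter alleles are well represented.

2. Inspect the replicates and calculate one batch-adjusted fermentation value per offspring. The triplicates improve precision, but they do not count as independent offspring.

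3. Scan the genome, using 1,000 permutations of the trait values to set a 5% genome-wide threshold.

4. Scan again with the regulatory genotype as a covariate, permuting within its classes for the new threshold. This is likely to help most, because removing a major source of variation makes smaller effects easier to see.

5. At the transporter, fit output = a + b × transporter + c × regulator + d × transporter × regulator, coding each allele as 0 or 1. The transporter effect is b in one regulatory background and b + d in the other. Report both with confidence intervals, along with the number of offspring in each of the four groups.

6. Compare those intervals with the smallest change that would matter in baking, chosen beforehand. A narrow interval around zero supports little effect, while a wide one calls for more offspring.

If you find an effect, it belongs to the linked region until you narrow it down. Swapping the promoters in an otherwise identical strain, with the regulatory allele under which the effect appeared, would test whether those substitutions are responsible.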